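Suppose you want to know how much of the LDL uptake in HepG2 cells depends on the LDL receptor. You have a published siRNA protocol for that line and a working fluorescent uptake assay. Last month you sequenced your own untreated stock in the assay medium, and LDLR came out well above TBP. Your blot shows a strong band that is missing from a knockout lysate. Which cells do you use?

You use the HepG2 cells. Borrowing a line from a paper goes wrong when the target is barely expressed there, leaving the siRNA almost nothing to remove. When abundance is unknown, you look at control samples from unrelated RNA-seq studies before committing. Here, though, your own cells in your own medium carry more of the transcript than of a modest housekeeping gene, and the protein is present. Public data would not change that decision. So transfect independent siRNAs beside a non-targeting control, confirm protein loss, measure uptake, and check by rescue.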